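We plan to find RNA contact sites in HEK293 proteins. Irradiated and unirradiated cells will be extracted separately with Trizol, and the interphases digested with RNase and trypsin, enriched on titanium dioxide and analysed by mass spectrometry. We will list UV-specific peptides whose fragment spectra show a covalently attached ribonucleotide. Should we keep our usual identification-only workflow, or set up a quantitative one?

Keep in mind what is being counted. Your design resembles those that assign a whole recovered fraction to one ingredient, which overstate it whenever the blank misses other contributors. Interphases do invite that error: more free protein is recovered alongside crosslinked complexes, so enrichment over a separate unirradiated control doesn't establish binding.

But the error requires free protein to give the signal you score. You are scoring peptides with a ribonucleotide attached. Extra uncrosslinked protein may well come along, but it supplies peptides without that adduct, which cannot enter your list. Keep the identification-only workflow, extract the samples separately as planned, and assign the sites from their fragment spectra as usual.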